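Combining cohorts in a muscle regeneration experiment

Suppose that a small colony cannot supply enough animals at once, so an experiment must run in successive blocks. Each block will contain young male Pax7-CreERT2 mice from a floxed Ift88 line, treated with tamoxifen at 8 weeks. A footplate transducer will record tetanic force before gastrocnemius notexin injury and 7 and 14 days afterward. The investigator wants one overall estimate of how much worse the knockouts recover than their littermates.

The animals in such blocks typically come from mating two flox/+ parents, which yields +/+, flox/+ and flox/flox offspring in an expected ratio of 1:2:1. About two thirds of the Cre-positive non-knockouts are therefore heterozygous, and it is tempting to count them all as normal.

In this setting they are not. With one Ift88 copy deleted, muscle stem cell ciliation and force recovery lie between those of wild type and knockout. A pooled control mean is pulled down by about two thirds of the heterozygote deficit, and the apparent knockout effect shrinks by the same amount. Adding blocks does not remove this bias.

Instead, place tamoxifen-treated, Cre-positive +/+ littermates in every block. Express each mouse's force as a fraction of its own baseline. For each day, fit a model containing block and genotype, with genotype as three categories and +/+ as the reference. Plan the breeding around the number of +/+ males required, report heterozygotes separately, and take the contrast between flox/flox and +/+ as the overall estimate.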